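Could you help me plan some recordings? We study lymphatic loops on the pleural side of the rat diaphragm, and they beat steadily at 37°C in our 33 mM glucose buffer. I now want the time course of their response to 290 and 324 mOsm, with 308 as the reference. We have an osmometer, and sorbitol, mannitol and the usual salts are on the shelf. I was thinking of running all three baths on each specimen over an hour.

Use mannitol, give each specimen one test bath, and keep total mannitol exposure to about 20 minutes, beyond which recordings become unreliable. Sorbitol substitution can itself halve frequency, so its dose would confound your comparison. Removing NaCl can almost stop the loops.

1. Compare your glucose level with about 5 mM, since high glucose suppresses some lymphatics. Continue at a non-suppressive level.
2. Prepare a pH 7.4 base of 119 mM NaCl, 5 mM KCl, 25 mM HEPES, 2 mM each of CaCl₂ and MgCl₂, and 16.5 mM glucose. Validate lower glucose separately. Add 1, 16.5 or 33 mM mannitol for 290, 308 or 324 mOsm, and measure each.
3. Establish your window by following 5 glucose-only minutes with 20 in the 308 mOsm mannitol bath. Note how long frequency matches that of unswitched vessels.
4. For experiments, equilibrate without mannitol, take a 5-minute mannitol baseline, and test for the remaining window.
5. Score every minute against baseline and time-matched mannitol controls. Report peak and late values separately, because dilution speeds contractions before slowing them.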